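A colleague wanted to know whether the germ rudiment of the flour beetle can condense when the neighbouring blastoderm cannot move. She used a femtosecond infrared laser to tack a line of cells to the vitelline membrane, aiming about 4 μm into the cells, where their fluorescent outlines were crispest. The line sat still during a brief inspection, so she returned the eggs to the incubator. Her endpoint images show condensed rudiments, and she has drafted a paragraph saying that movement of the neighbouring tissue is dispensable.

The paragraph should wait, because those cells may have come loose in the incubator. The laser presumably fuses tissue to membrane, so the focus belongs where the two touch. In Drosophila, an anchor made there lasts throughout mesoderm invagination. One made just 2–5 μm below the tissue surface resists at first, then detaches and lets movement resume. Her brief inspection could not tell these apart, and her endpoint images could simply show condensation after release.

She should repeat the treatment with the focus on the apical surface, as close to the vitelline membrane as possible, adjusting it along the line to follow the egg's curve. She should then film the whole of condensation and draw kymographs across the line. If the treated cells start travelling with the surrounding flow, they count as constrained only up to that frame.

The depth rule comes from practical experience in flies, without measured failure rates. For beetle eggs, she needs to recalibrate power and exposure and confirm attachment in each egg. Only condensation beside a line that stayed attached would support her claim.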